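Substances that enter a reaction with the sample can prevent that sample from being detected. In rapid nanopore sequencing, extra DNA extract can make a worse library, because one kit's elution buffer reportedly hinders the preparation. Its preservative, azide, is the suspect, and users are advised to limit the volume.

Likewise, proteins from stained tissue give far fewer peptides for mass spectrometry when chemically treated before being washed. Residual eosin dye is probably at fault, and washing first brings the yield back to about normal.

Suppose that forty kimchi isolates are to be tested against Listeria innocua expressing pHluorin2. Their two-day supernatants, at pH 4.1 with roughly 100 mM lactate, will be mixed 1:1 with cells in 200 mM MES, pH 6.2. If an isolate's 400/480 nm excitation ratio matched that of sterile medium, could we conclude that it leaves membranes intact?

The test wells receive by-products that the control lacks, and these may stifle the signal. In place of preservative or dye we have acidic, lactate-rich broth, which can dim pHluorin2 and erase both peaks despite the MES, by an unknown mechanism. A normal ratio could therefore conceal damage and, in this particular assay, a low one could feign it.

No conclusion follows until the supernatant is adjusted to pH 6.2 with NaOH and retested, with excitation at 440 nm added. That reading must lie below the mean of those at 400 and 480 nm. Only then does a normal ratio indicate intact membranes, for this sensor and dose.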